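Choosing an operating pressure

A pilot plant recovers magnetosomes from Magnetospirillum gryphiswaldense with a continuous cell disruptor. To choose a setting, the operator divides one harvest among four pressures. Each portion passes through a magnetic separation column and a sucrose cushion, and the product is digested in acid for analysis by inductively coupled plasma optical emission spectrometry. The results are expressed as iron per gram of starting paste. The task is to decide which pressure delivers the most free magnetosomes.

Begin by measuring the fraction of cells that each pressure leaves unbroken. Intact cells are magnetic and can accompany the product through repeated washing and even 60% sucrose. Only about 25–45% of their iron may be magnetite. A broken cell loses the remainder in the washes, whereas an intact cell delivers everything to the spectrometer. An inadequate pressure can therefore give the highest reading.

1. Stain samples of feed and outflow with a permeant DNA dye, and count cells by microscopy or flow cytometry. Allowing for dilution, divide the outflow count by the feed count to obtain u.

2. Favor settings that give nearly complete breakage. Homogenization suits large volumes and preserves chains, while cold, pulsed probe sonication is useful when complete release matters most.

3. Examine each product across many low-magnification electron microscopy fields. If whole cells appear, repeat disruption and purification before accepting an iron value.

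4. Calculate measured iron / free magnetosome iron = 1 + k × u / [f × (1 − u)]. Here f is magnetite's share of cellular iron, which varies with growth conditions, and k is the recovery of cells relative to free magnetosomes. Unless they have been measured, use 0.25–0.45 for f and 0–1 for k. With equal recovery, the excess is about 25–45% at 90% lysis but only 2–4% at 99%. Do not select a pressure for an advantage that this bias could explain.

5. Thoroughly disrupt and rewash one aliquot, and only rewash another. Additional iron loss together with disappearing cells supports carryover. Nano-flow cytometry offers a further comparison for single, membrane-wrapped particles, although it registers a chain as one event and misses large aggregates.

The equation is a mass balance with little direct validation, so use it to judge uncertainty without treating it as a correction factor. Once breakage is nearly complete and the products contain no cells, iron is a reasonable basis for choosing the pressure.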